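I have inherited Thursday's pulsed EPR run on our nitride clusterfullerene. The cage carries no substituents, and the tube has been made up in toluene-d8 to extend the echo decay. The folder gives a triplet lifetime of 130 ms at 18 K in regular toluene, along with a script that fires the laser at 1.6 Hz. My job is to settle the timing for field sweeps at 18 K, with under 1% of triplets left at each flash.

The script meets that target if the lifetime is still 130 ms, but I cannot assume it is. The total decay rate is under 8 s⁻¹ and includes a matrix term. Deuterating the glass can remove something like 1 s⁻¹ even though the cage has no hydrogens, possibly because C–D vibrations accept electronic energy less readily than C–H vibrations.

I will plan on 1.3 to 1.4 times the old lifetime, or roughly 170 to 180 ms. Survival is exp[−1/(fτ)], so at 180 ms the script would leave about 3%. Rearranging gives f ≤ 1/[τ ln(1/r)], and r = 0.01 sets a provisional ceiling of 1.2 Hz.

That factor rests on very little evidence, so the most important job on Thursday is measuring the lifetime in this tube. I will run at 0.5 Hz and step the delay between flash and echo sequence out to 1.2 s, comfortably beyond five expected lifetimes. If the signal has not reached baseline, I will extend the window and slow the laser.

The beginning of the trace will reflect the loss of spin polarization, which I will fit separately. I want the slow decay of the thermalized, absorptive signal. I can call that the lifetime only if spin–lattice relaxation is much faster, so I must check that the timescales are well separated.

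Next I will put the measured value into the formula and update the script. I will also try half the new rate. If either the signal per shot or the fitted lifetime moves, I will slow down and check again before starting the sweeps.

The new lifetime goes in the folder labeled with toluene-d8 and 18 K. I will not attribute any difference to isotopes without identically prepared tubes, since oxygen content and glass quality could also contribute.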